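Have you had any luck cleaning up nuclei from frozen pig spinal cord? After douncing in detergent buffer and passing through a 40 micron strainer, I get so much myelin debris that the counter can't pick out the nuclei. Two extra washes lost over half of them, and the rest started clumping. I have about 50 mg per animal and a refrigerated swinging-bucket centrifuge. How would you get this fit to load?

I'd replace the washes with one spin through an iodixanol cushion. Myelin pellets with nuclei in ordinary buffer, but floats in iodixanol. For each 50 mg, keeping everything cold:

- Strip the meninges and dounce in 2 mL of buffer with 0.1% NP-40 or Triton, using about 10 loose and 5 to 10 tight strokes. Keep lysis to about five minutes.
- Dilute with 3 mL of detergent-free buffer (250 mM sucrose, 25 mM KCl, 5 mM magnesium chloride, 10 mM Tris, pH 7.8, plus RNase inhibitor). Strain and spin at 500 g for five minutes.
- Resuspend to 1 mL in that buffer and mix with 1 mL of 50% iodixanol. Layer over 2 mL of 29% iodixanol, making both solutions with the same salts.
- Spin at 3,000 g for 20 to 30 minutes at 4°C in the swinging bucket, with the brake off.
- Remove the myelin cap completely, change tips, then aspirate downwards. Leave about 50 µL, as the pellet may be invisible.
- Resuspend in 1 mL of PBS with 1% BSA and 0.2 U/µL RNase inhibitor. Move to a clean tube, spin at 500 g for five minutes, resuspend in 100 to 200 µL and pass through a tip strainer.

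Precoat tubes and tips with BSA to cut losses. Clumping usually means damaged nuclei are leaking DNA, so if it persists, halve the detergent and pipette more gently.

Count with DAPI or propidium iodide, because brightfield counters mistake myelin for nuclei. Smooth, single nuclei at around 1,000 per µL are fit to load, even with a little fine debris.

Try spare tissue first and keep every fraction. If nuclei stall at the interface, spin longer. If the pellet is dirty or won't disperse, band them at a 30%/40% iodixanol interface instead. Magnetic myelin removal beads are a fallback, though they cost yield and need testing on pig.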